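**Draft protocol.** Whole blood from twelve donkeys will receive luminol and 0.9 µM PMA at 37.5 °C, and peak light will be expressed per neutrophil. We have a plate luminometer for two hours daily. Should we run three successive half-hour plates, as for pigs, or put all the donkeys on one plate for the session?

**Comments.** The half-hour slot is inherited from a fast responder. Such limits can expire before a slower system shows what it can do. Prion-infected brain slices from normal mice, for instance, look undamaged on schedules adapted from faster, engineered tissue, but lose neurons later.

Donkey peaks could similarly be missed and underestimated. Horse blood under these conditions peaks at 50–60 minutes, against 10–15 for pigs, for unknown reasons. For donkeys this is only a suspicion, so choose the single plate and check.

1. Start within 30 minutes of sampling, including buffer controls.
2. Read every 5 minutes for at least 90.
3. Pilot a few donkeys, whose curves should turn downward.
4. Book longer if any maximum lies among the final readings.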